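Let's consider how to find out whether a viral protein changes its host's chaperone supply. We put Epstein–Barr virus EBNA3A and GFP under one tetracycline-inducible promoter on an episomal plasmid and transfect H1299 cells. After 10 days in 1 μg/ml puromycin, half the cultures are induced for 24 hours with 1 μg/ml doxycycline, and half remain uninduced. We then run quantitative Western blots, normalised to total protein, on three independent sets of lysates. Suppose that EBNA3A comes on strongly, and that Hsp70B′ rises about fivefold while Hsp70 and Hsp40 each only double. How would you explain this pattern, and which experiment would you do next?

Let's start at the genes and follow the chaperones to their bands. A burst of a large, partly disordered protein such as EBNA3A can occupy Hsp70 and release HSF1, although EBNA3A might also act at the promoters as a transcriptional regulator. Hsp70B′ starts near zero, whereas Hsp70 and Hsp40 are already plentiful in these cancer cells. If we add four units to a pool of one, we get fivefold, while twenty added to twenty only doubles it. The pattern therefore needn't mean selective targeting.

Could doxycycline be driving transcription? It can impair mitochondrial translation, but 1 μg/ml for a day is very unlikely to produce a cytosolic heat-shock response this large. Puromycin is shared by both arms, and the surviving cells inactivate it. GFP does appear only on induction, so we should control for it, but it generally folds well and is the weaker suspect.

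Once made, the chaperones can stay free, bind clients or follow EBNA3A into the nucleus. At lysis, some could be left in an insoluble pellet, and normalising to total protein wouldn't restore them. That would probably shrink our increases, so it doesn't threaten their direction, and lysing whole cells in SDS avoids the loss. On the gel, free and client-bound molecules merge into one band, so our final number measures abundance and leaves spare folding capacity unknown.

Our likeliest explanation is that EBNA3A induces a real heat-shock-type response, with Hsp70B′ rising most because its baseline is lowest. Next we would run an induction time course beside a GFP-only vector, each with and without doxycycline, measuring HSPA6, HSPA1A and DNAJB1 mRNA and protein after control or HSF1 knockdown. We expect the transcripts to rise before the proteins, mainly in the EBNA3A cells, and HSF1 depletion to blunt that rise.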